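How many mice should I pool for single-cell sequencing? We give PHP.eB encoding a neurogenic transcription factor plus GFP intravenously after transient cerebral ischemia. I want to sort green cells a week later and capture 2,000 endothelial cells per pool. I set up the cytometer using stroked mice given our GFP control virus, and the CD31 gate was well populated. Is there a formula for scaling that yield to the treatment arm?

There is, but its inputs must come from mice given the treatment vector. PHP.eB enters through endothelium, which both ischemia and cargo can change. After stroke, around half the cells labeled by plain GFP can be endothelial, while a cargo such as NeuroD1 can leave around one in a hundred. Your sort could come up nearly empty.

1. Pilot the exact therapeutic construct in stroked mice at the intended dose, route and time. This matters most. Run stroked and healthy GFP-only groups alongside it. Since your factor might change cell identity, add independent lineage tracing.
2. Sample around days 3 and 7, plus any later endpoint, to catch transient expression.
3. Stain sections for GFP with CD31, NeuN, GFAP, Iba1, Olig2 and your factor. Include the capsid receptor Ly6A, though its link to the shift is only correlational.
4. Count core, peri-infarct and contralateral tissue separately. Record densities too, because treatment may shrink the infarct.
5. Confirm each vector's yield by cytometry, then calculate mice per pool = cells required / (GFP-positive cells recovered per mouse × target fraction). If you recovered 10,000 green cells per mouse, a fraction of 0.5 would let one mouse supply your 2,000 cells, whereas 0.01 would require twenty.
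6. Test GFP-negative endothelium for cargo RNA and vector genomes, since dark cells can still carry the transcript. If green endothelial cells are scarce, consider sorting on CD31 regardless of GFP.

When you analyze the sequencing, compare within cell types. Comparing whole green pools would confuse treatment effects with differences in composition.

These rough proportions rest on few animals and one vector design, so let your own pilot set the numbers. Also, a low green count cannot tell you whether barrier crossing changed, expression weakened or was silenced, or cells died.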